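When does a weak response tell us little about the target? Consider a reagent that modifies the inner face of a cell's transporter. It can seem a poor inhibitor merely because little crosses the membrane. With sufficient detergent, inhibition becomes complete.

Or consider lipid transfer between cells divided by a fine filter. Transfer may vanish, possibly because large carriers are retained, while unfiltered medium from the donors still delivers it. Both experiments can end up measuring the partition.

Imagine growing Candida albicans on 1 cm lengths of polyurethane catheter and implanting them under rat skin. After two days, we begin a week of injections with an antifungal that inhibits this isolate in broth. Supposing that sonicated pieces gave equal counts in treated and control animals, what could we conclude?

We could say only that treatment failed in those tubes. An agent applied outside a compartment may never build up inside it. Our antifungal stands where the reagent and lipid stood, and the tube supplies the partition, so declaring the biofilm tolerant could underrate the drug.

Catheter pieces under skin receive no blood flow, and host tissue and immune cells block them, probably hiding bacteria from effective antibiotics. Suspect the same for yeast, and check it. Repeat with pieces split lengthwise before inoculation and implanted opened-lumen down against the tissue, beside intact ones, each with untreated controls. A reduction confined to the opened pieces would implicate access.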